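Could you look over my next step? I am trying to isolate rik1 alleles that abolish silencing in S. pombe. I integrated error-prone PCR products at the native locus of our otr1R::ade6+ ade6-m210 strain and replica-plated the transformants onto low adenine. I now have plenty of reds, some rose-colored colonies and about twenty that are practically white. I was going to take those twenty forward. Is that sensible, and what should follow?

Yes, take those twenty. I would advise differently for an ade6-DN/N host, because full loss of heterochromatin looks pink there and whiter colonies can reflect other defects. You have ade6-m210, so a null should be faint pink or practically white, just as you assumed.

Start by streaking them with your parent and clr4∆ in the same background. Experience with these colors is not uniform between labs, and that plate will tell you whether your picks really match a fully desilenced strain. The rose colonies can wait unless you also want possible partial alleles.

Then sequence rik1 in the clones that stay pale, and backcross to see that the phenotype follows the locus. Use RT-qPCR to look for a strong rise in tlh transcripts, which a mere pigment defect would not produce. For the alleles you intend to publish, run H3K9me2 ChIP at dg and tlh against act1. A complete loss should bring both sites down to the clr4∆ level.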